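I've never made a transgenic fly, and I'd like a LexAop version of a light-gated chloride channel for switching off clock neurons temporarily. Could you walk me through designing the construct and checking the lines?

I'd use GtACR1 tagged with EYFP, which silences fly neurons well in green light. Check FlyBase and Bloomington first, since LexAop versions exist and could save you three months. To build your own:

1. Replace myr::GFP in pJFRC19 (13XLexAop2, attB, mini-white) with fly codon-optimised GtACR1-EYFP, including a Kozak sequence and stop codon. Sequence the whole plasmid. If you add membrane-trafficking and ER-export signals, start with fewer operators (8XLexAop2) and no Syn21 booster, since more channel reaches the surface and an excess may disturb neurons before illumination.
2. Send a midiprep to an injection company for phiC31 integration at attP2 or VK00005, assuming your driver isn't on the third chromosome.
3. Cross survivors to white-eyed flies, select progeny with coloured eyes, balance two or three independent lines, and confirm the insertion by junction PCR.
4. Cross to your clock driver, such as Pdf-LexA, and stain brains for GFP and PDF or PER. Check for leak without the driver. The right level for clock neurons is uncertain, so confirm that retinal-fed flies keep normal rhythms in darkness. If not, exclude light leaks, then lower expression.
5. Test function with nSyb-LexA. Feed adults 0.5 to 1 mM all-trans-retinal for three days in darkness, then try 530 nm at 10 to 50 µW/mm². They should collapse within seconds and recover quickly.

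Your silencing light can itself shift the clock, so illuminate both parental controls and retinal-free siblings identically. Brighter red light, around 625 nm, also drives GtACR1 and avoids cryptochrome, although the eyes still detect it. For silencing lasting many hours, consider LexAop-Shibire-ts with temperature-matched controls, though it may not fully block peptide release.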